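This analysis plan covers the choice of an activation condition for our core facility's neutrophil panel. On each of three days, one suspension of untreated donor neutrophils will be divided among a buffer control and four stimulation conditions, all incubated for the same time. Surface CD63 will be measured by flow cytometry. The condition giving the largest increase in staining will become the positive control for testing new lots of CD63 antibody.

We will subtract the day's shared buffer value from each condition's median CD63 intensity on live neutrophils, average across days and choose the largest increase.

Cargo assays and separate baselines matter when ranking inhibitors or knockouts by granule release. There, some pathway blocks leave about half the CD63 signal despite stopping myeloperoxidase secretion, and kinase disruption can lower resting staining. Here, surface staining is itself the quantity we want, and every aliquot starts from the same untreated cells. CD63 alone against one baseline therefore answers the question.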